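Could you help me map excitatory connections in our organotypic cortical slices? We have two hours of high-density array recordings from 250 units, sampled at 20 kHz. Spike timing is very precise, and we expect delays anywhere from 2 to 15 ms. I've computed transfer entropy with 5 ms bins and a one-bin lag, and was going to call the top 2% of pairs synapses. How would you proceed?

Hold off on that cutoff. Transfer entropy also rises when a spike predicts silence, so your top 2% may include many anticorrelated pairs, mostly unconnected. Removing them is probably your largest gain, but your delays span up to three bins, so real synapses could currently look negative too.

1. Rebin at about 1 ms, binarize, and scan lags out to 20 ms.
2. At each pair's cross-correlation peak, compute the score and count bins where both cells, neither, only the source, or only the target fired. Take the sign of (both × neither) − (source only × target only).
3. Plot score against correlation, note what share of the tail is negative, and retain positive pairs. If that share is large, expect up to several times more detections at equal precision. Don't label the rejects inhibitory.
4. Treat correcting for each cell's background score as a later, smaller improvement.
5. Combining a delay scan with signed scores hasn't been validated. Simulate slices with your rates and delays, count connections at fixed precision with and without each step, and choose your cutoff there.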